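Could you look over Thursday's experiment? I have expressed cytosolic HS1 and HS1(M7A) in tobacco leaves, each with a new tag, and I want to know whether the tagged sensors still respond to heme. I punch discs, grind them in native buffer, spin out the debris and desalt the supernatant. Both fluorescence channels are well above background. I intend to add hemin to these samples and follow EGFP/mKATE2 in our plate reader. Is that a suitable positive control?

Yes, go ahead. Hemin becomes a doubtful control when intact discs are bathed in it without surfactant. Even a cytosolic sensor can then stay flat, probably because little gets in. Living leaves are better tested with 5-aminolevulinic acid to increase labile heme and gabaculine to decrease it, which works in cytosol, plastids and mitochondria but hardly in nuclei. Experience varies between labs, so compare the treatments yourself if you later image discs.

Your grinding step has already released the sensor into solution, where hemin can reach it.

1. Split each extract into equal aliquots and add a fresh hemin dilution series, keeping the vehicle constant.
2. Treat extract from untransformed leaves identically to provide blanks.
3. Let the readings settle, subtract the blanks and calculate EGFP/mKATE2.
4. Divide each ratio by that of its vehicle control.

A working sensor should give a falling curve that levels off. Keep hemin low enough that its own light absorption is negligible. If the curve is flat, investigate the tag, the hemin stock and whether the sensor was already occupied.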